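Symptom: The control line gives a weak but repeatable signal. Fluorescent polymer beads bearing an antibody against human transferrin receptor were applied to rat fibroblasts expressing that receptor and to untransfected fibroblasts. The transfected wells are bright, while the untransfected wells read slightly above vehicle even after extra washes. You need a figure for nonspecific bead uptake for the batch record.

Possible cause: Your antibody may recognize the rat receptor, making untransfected cells a misleading background. Lack of mouse reactivity does not settle this. Cetuximab, for example, misses mouse EGFR but probably recognizes hamster EGFR, although that remains unconfirmed.

Remedy: Test both lines with and without excess free targeting antibody, added an hour before the beads and maintained throughout. Increase it until inhibition levels off. Subtract vehicle blanks and record the blocked transfected signal as background. If blocking also lowers the untransfected signal, suspect the rat receptor and verify by knockdown.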